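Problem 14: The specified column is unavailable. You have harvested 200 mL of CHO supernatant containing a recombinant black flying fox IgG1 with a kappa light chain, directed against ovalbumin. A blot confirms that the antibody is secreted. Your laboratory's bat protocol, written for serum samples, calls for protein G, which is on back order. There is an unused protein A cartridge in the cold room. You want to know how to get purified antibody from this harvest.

Choose the resin by the subclass of your construct, which here means using the protein A cartridge. Recombinant black flying fox IgG1 can be purified on either resin, although flying fox serum IgG prefers protein G. Serum may contain subclasses with different preferences, a plausible but untested explanation, whereas your harvest contains only one.

1. Confirm the subclass from the plasmid record. If the Fc is an untested one, align it with human IgG1 and compare the protein A and G contact residues at the CH2–CH3 junction. A largely conserved footprint justifies a trial, even with a few substitutions.
2. Clarify the supernatant, reserve a sample, and load below capacity. Collect the flow-through.
3. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4.
4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS.
5. Compare heavy chain in the load, flow-through and eluate. Surplus free light chain can pass through and mimic failed capture. Change to protein G if substantial intact antibody remains unbound. It is not automatically safer, as it typically needs harsher elution, around pH 2.7.
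6. Look for bands near 50 and 25 kDa on a reducing gel. Beside human IgG1, the bat heavy chain may look slightly larger and the light chain slightly smaller. Expect a size-exclusion peak matching human IgG1, consistent with about 145 kDa.
7. Confirm ovalbumin binding with a secondary antibody tested against this construct. Anti-bat reagents vary, so a weaker signal than a human counterpart gives does not by itself show damage.

The evidence is limited to one bat subclass and does not establish equal yield or capacity on the two resins, so record your own recovery. Keep protein G in the protocol for total serum IgG.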